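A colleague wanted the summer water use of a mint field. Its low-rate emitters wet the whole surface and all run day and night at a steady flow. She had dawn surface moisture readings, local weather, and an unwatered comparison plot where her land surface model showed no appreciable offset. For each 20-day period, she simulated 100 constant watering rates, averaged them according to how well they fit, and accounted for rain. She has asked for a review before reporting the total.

The calculation is appropriate as it stands. Constant rates cause trouble when the real water arrives in bursts, such as a daily morning set. Bursts can keep modeled soil systematically wetter than an equal steady supply, so the fit makes up the difference with extra water. Since 0.01 cm³/cm³ can be worth 20% or more of the estimate, the season can come out about half too high and still correlate very well.

These emitters, however, all run around the clock. The expected timing error is (moisture under the real schedule − moisture under the assumed schedule)/S, with S = Δmoisture/Δirrigation, and her two schedules are identical.

She should keep the constant rates and the usual normalized weights, proportional to exp(−Σ(observed − simulated)²/(2σ²)), where σ is the observation error standard deviation. Weighted mean input minus rain, summed across periods, is the figure to report.

Experience with these sensitivities is mixed across labs, and emitters may behave differently from simulated rain. Recovering a known synthetic total is a sensible routine check of her setup.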